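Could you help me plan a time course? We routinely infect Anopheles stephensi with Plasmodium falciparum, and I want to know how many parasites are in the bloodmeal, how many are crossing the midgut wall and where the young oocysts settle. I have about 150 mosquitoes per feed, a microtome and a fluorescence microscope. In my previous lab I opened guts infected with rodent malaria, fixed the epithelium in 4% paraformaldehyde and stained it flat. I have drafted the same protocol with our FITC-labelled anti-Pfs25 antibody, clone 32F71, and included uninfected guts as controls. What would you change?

Change the fixation. Clone 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes, so heavily infected guts could look empty. Your uninfected controls would look just as expected and give no warning. Damage to a conformation-dependent epitope is the likely cause, though this is unproven. Do not assume that brief fixation is safe or that fixed oocysts will stain.

1. Test the stain first. Split bloodmeal ookinetes from a known infected batch, stain one portion unfixed and the other after your intended fixation, and run uninfected material alongside.

2. For bloodmeal counts, homogenise guts, air-dry a measured fraction on coated slides, fix in ice-cold acetone for two minutes and stain. Binding survives, but position is lost.

3. For invasion, collect blood-filled guts at 28–32 hours. Cut complete, oriented series of 2 µm sections, stain with Giemsa and examine at 400–1000×. Allow 300–400 sections per gut, and follow each parasite through neighbouring sections so that you count it once. Score parasites outside the epithelium on the lumen side, those inside it and oocysts separately, because many at the wall will not have entered yet. Flat sheets would need a separately validated antibody, acetone fixation or staining before fixation.

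4. For young oocysts, dissect at 56–62 hours and stain intact, unfixed guts with FITC-32F71 in PBS. Omit detergent, since Pfs25 is on the surface. Titrate the antibody, starting with 30 minutes at room temperature, a time borrowed from homogenate staining. Wash, mount in a known orientation and image promptly within containment. Map the round, green-rimmed bodies on the basal surface.

5. Keep part of every cohort for conventional oocyst counts on day 10. Expect broadly similar early and late oocyst numbers in Anopheles stephensi. If early preparations are blank and oocysts are plentiful later, your detection failed.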